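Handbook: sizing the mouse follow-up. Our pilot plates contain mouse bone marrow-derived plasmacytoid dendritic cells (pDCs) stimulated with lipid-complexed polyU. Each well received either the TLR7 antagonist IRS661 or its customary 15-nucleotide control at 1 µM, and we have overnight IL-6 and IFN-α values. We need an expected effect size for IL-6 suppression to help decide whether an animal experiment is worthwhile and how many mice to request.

Most people would compare IRS661 with the 15-mer, but that control can itself stimulate pDCs, inflating the effect and leaving you with too few mice.

1. Repeat with an equimolar, fully phosphorothioated IRS661 scramble, which matches the antagonist's chemistry.
2. Test both oligos and vehicle with medium, lipid alone and complexed polyU, because evidence is limited and scrambles also need validation.
3. Measure both cytokines, because agonist-driven IFN-α can hide stimulation.
4. Estimate the effect only once the scramble matches vehicle throughout, because either stimulation or inhibition would bias it.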